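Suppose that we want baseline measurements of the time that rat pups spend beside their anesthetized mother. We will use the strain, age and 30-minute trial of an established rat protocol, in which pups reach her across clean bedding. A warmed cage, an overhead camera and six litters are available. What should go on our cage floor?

Any test that presents a stimulus away from its normal surroundings raises the possibility that the response needs a cue left behind. If so, the animals will seem less capable than they are. Mouse pups of about 13 days illustrate this: most may freeze on entirely clean bedding, probably because it is unfamiliar, so their five-minute trials include some soiled home bedding.

That error requires pups that won't approach in the allotted time without nest odor. These are rats, tested at the age and duration, and in the strain, for which approach across clean bedding is already established. Use clean bedding, replace it between pups, and record the full 30 minutes.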